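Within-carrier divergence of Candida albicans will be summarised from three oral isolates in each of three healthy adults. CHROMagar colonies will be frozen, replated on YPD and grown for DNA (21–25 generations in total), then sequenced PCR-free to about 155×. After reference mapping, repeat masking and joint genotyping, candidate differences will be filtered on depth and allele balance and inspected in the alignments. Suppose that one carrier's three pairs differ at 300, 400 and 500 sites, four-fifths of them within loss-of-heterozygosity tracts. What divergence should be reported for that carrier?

Suppose we reported hundreds of differences and the isolates had really been identical in the mouth. Where could we have gone wrong? Culture is the step our filters can't see, because a change fixed during replating looks perfectly real in the reads. At roughly 10⁻¹⁰ to 10⁻⁹ mutations per base per generation, however, 25 generations across a 29 Mb diploid genome give less than one mutation per isolate.

Loss of heterozygosity deserves more thought, since one event can change hundreds of sites. But such events are rare per division in unstressed growth, and one would have to occur at a colony bottleneck or very early afterwards to dominate the DNA. The three distances imply about 100, 200 and 300 changes along the separate branches, so we would need events in all three isolates. That is unlikely, and it would leave the differences outside the tracts unexplained.

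Could the analysis invent them? At 155×, a true heterozygote will almost never look homozygous by chance. PCR-free libraries, masking, joint genotyping and inspection remove most systematic errors. A few may survive, but hundreds, mostly arranged in tracts, are implausible.

We should report a mean pairwise divergence of 400 sites, with a range of 300–500, as real within-carrier diversity. That is roughly 3 × 10⁻⁵ per site over the 14.3 Mb haploid reference, to be adjusted for callable length. About 320 sites per pair lie within loss-of-heterozygosity tracts and 80 outside, and we should give the tract count too, because these sites represent far fewer independent events.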